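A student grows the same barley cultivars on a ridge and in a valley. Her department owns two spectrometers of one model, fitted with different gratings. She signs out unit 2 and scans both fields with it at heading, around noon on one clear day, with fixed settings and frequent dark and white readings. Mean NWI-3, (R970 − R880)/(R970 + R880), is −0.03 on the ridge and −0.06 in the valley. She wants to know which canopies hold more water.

**1. When would two sites' values need converting to a common scale?**

They would if different mirrors or gratings had produced them. Optics can offset 970 nm indices despite white referencing, and correction requires simultaneous readings of shared plots.

**2. Does she need that step?**

No. Unit 2 measured both fields with the same settings, so the other unit's grating is irrelevant.

**3. How should she read her result?**

She should compare the means directly, with a confidence interval from her replicate plots. If it excludes zero difference, the valley's more negative index indicates more canopy water.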